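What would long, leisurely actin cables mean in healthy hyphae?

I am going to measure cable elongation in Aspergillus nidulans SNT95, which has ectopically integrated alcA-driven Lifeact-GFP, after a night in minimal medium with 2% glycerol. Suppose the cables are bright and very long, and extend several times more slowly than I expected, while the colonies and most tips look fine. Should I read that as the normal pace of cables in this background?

No, suspect too much Lifeact. Even glycerol derepression can produce enough to stabilize cables, making them overlong and about sixfold slower without reducing colony size.

Regrow SNT95 overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose. Although threonine is an inducer, this combination expresses less probe than glycerol and largely restores dynamics. Tips lose over nine-tenths of their fluorescence, but cables remain visible. Measure the glucose carefully, because leaving it out swells tips and 0.1% nearly abolishes the signal. Take your rates from these dim cultures.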